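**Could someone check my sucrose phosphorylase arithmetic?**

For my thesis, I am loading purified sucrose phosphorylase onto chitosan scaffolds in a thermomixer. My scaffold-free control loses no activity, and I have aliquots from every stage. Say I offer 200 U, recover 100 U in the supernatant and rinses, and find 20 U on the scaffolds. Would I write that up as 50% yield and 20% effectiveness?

**Best answer**

Those figures would be only a ceiling on yield and a floor on effectiveness. Mixing with scaffolds can inactivate enzyme that never binds, and a control without scaffolds cannot test for that.

Run a protein assay on your aliquots, blanked against buffer shaken with chitosan. Check for precipitate too, because it would count as bound. With P₀ as total protein offered and P₁ as total protein in the supernatant and rinses, use these formulas:

- Yield = (P₀ − P₁)/P₀.
- Effectiveness = scaffold activity/[(P₀ − P₁) × starting specific activity].

To extend your example, imagine that P₀ is 20 mg and P₁ is 15 mg. Yield is then 25%. The bound 5 mg should supply 50 U at the original 10 U/mg, so effectiveness is 20/50, or 40%. The giveaway is that the unbound enzyme has dropped to about 6.7 U/mg.

Errors this large are possible, but how common they are is unknown. If your own U/mg stays constant within replicate error, the two calculations will agree.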